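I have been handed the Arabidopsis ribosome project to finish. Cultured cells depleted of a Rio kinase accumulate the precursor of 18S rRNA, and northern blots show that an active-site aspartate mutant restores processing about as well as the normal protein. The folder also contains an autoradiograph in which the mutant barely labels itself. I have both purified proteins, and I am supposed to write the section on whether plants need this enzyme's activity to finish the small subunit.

What does that autoradiograph exclude? It shows poor autophosphorylation, but the protein could still split one ATP and keep the products. If each subunit needs only one event, I would get this same rescue. A free-phosphate assay could miss it too.

So my priority is to count bound ADP. I'll isolate unprocessed particles from depleted cells, add mutant protein in excess over alpha-labelled ATP, denature samples at intervals and separate the nucleotides by thin-layer chromatography. I'll compare ADP/(ADP + ATP) with wild type and with particles alone. A rise above background would suggest that the mutant still cleaves ATP.

Next I'll give particles carrying each protein buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour and measure mature/(mature + precursor). Stimulation by the analogue would favour binding as the trigger. Failure might only mean that it imitates ATP badly. I'll also blot finished subunits for retained kinase, normalised to a core ribosomal protein.

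For now I can write that the mutant supports processing and repeated turnover appears unnecessary. Binding and a single cleavage both remain open.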